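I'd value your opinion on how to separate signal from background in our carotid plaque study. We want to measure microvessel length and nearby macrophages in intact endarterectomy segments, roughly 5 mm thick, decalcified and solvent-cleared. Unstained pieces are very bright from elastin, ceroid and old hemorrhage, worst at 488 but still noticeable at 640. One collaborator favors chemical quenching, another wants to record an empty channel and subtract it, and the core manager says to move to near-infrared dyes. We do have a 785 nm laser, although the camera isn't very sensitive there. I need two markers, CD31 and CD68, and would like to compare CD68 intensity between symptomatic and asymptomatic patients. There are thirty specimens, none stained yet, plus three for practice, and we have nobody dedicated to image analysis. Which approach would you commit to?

I'd commit to the longer wavelengths, with CD68 at 785, where background least distorts intensity, and CD31 at 640, where vessel shape helps segmentation. Longer exposures can offset the camera.

- Use your practice pieces to test peroxide bleaching (5% in methanol, overnight, 4°C), antibody penetration and no-primary background. If 785 is too dim, swap the markers. If cores stain poorly, cut 2 mm slabs.
- Record an empty 488 channel to flag ceroid and hemorrhage, but skip subtraction, since their spectra differ.
- If pigment survives bleaching, try copper sulfate (10 mM in 50 mM ammonium acetate, pH 5, three hours, then wash) before any antibody, because afterward it can dim real signal. Results vary, so compare signal and background in treated and untreated practice halves.

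Make CD68-positive volume near vessels your main outcome, since intensity varies with depth and hemorrhage, which may differ between groups. Mix both groups in each batch, fix the settings, and check intensity on thin sections.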